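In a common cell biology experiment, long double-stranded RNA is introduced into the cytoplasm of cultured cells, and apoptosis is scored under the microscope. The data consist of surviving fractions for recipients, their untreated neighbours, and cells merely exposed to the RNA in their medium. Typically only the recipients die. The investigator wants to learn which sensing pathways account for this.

Start from what each group experiences. Let E denote endosomal signalling through TRIF, and P denote PKR activation. Neighbours have neither, medium-exposed cells can have E, and recipients may have both, since delivery does not fix where sensing occurs. No group isolates P, so crediting the cytosol alone does not follow.

E barely kills while cFLIP inhibits caspase 8. P stops translation and thereby removes this unstable protein. Thus E can look negligible alone yet matter greatly alongside P, as it does in HeLa.

Now supply the missing conditions. Produce P with 10 nM coumermycin in PKR-deficient cells expressing gyrase B–PKR, produce E with 5 µg/ml external poly I:C, and also apply both. The chances of escaping independent hazards multiply, so survival S(EP) < S(E) × S(P) suggests cooperation. Removing TRIF should erase the gap.

Connect this to the recipients by following PKR, TRIF and double knockouts for 3 to 24 hours after delivery, and by blocking endosomal acidification while checking that stress granules persist. Other cell types may differ, and TLR3's role remains an inference until it is deleted.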